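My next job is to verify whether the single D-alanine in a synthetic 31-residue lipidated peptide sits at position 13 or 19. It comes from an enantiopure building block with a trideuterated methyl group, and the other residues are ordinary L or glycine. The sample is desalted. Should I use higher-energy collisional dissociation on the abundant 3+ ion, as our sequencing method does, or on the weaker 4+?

Sodium adducts would be the usual worry, but desalting should keep those minor.

What catches my eye is that I'm locating a D-residue with a setting chosen for signal. When two forms differ only in fragment intensities, strong signal is no promise of contrast. In an unlabelled peptide like this, I'd need 4+ to see the gain in doubly charged y ions just C-terminal to a central site. The 3+ ion misses it, and nobody knows why.

That failure requires a dependence on intensity contrast, and I have none. This D-alanine weighs an extra 3 Da, on a methyl group whose deuterium doesn't readily exchange. I'll take 3+ and read the ladder normally. Ions y13 through y18 will carry the extra mass if the residue is at 19, and lack it if it is at 13.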